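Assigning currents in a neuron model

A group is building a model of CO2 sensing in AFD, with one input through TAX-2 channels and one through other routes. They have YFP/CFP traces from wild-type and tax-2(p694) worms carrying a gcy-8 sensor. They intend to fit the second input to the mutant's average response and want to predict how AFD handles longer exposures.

An input defined as independent of TAX-2 must be constrained by animals that lack its function. The promoter allele p694 offers no such guarantee, whatever its behavioral defects. Its late rise is larger than normal, whereas the null tax-2(ot25) has none, although both retain some response. Fitting p694 would assign the rise to the wrong input and distort predictions for long exposures.

Before fitting, record sequence-verified ot25 beside the existing strains. Expect faint cells, because gcy-8 is less active in the null. Preserve dim animals during breeding, increase exposure for them and their controls, and verify that normal amplitudes would be measurable.

Replace the average, in which opposing phases cancel, with three values of (Rf − R0)/R0.

| Phase | Reference ratio R0 | Response ratio Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Final 30 s before onset | Final 30 s of CO2 |
| Spike | 16–8 s before removal | 8–16 s after removal |

Treat the assignments as provisional. The allelic difference is unexplained and could involve other neurons, which rescue in AFD would help assess.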